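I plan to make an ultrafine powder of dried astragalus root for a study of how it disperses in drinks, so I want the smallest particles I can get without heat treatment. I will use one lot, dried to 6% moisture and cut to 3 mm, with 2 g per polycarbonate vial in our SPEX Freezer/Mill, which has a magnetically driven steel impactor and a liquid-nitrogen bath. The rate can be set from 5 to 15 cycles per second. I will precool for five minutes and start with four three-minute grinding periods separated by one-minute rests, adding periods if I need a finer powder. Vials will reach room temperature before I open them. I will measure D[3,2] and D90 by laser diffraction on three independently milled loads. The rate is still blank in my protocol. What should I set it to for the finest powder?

Fifteen cycles per second is tempting because it promises half again as many blows as ten. But the setting only controls how often the field reverses, and the impactor still has to cross the vial and strike the end plug. At 15 it has about 33 milliseconds per crossing, against 50 at 10. If 2 g of fibrous root slows it enough, the field will pull it back before it lands properly, and I would get more cycles with weaker impacts. At 5 it should have ample time, but probably spends some of it sitting idle.

Since I can add grinding periods, too few blows is easy to remedy. Weak blows are harder to make up for, because the last tough fibers may never break, and those will set D90.

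Heat is a lesser concern. Root at 6% moisture should stay brittle well above liquid-nitrogen temperature, and I have the bath, precooling and rests. Warming the vials closed prevents condensation, and using one lot at one cut size removes most variation in the feed.

The sizing could mislead me, though. Laser diffraction will read a clump of fines as one large particle, so harder milling could appear to stall or even coarsen the powder. In water, swelling fibers and dissolving sugars would shift the distribution too, and D[3,2] would be especially sensitive to losing the smallest particles. Three independent loads would all share those biases, so their agreement would not reassure me. I need the milled size separately from its later behavior in a drink.

I will enter 10 cycles per second and extend the grinding until D[3,2] and D90 level off. I am fairly sure this is a sound working rate, though much less sure it is the exact optimum, since I don't know where this load starts to shorten the stroke. I will size the powder in isopropanol, sonicating until the reading is stable. Before fixing the protocol, I will also run three loads at 15 for the same grinding time, and switch only if they are finer by more than the spread between loads.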